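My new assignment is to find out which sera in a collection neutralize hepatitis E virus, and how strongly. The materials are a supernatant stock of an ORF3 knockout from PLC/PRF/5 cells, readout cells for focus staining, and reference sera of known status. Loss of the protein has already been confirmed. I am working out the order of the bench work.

Most people would put the knockout straight into diluted serum, reasoning that without ORF3 there can be no envelope. That would give me false negatives. Although the knockout barely leaves A549/D3 cells, it leaves PLC/PRF/5 cells at nearly normal RNA levels, inside a membrane that excludes anti-capsid antibodies. Pelleting would only concentrate the covered particles.

Detergent therefore comes first. I need 1% sodium deoxycholate for 2 hours at 37°C, followed by recovery of the virus above a 50 kDa ultrafiltration membrane. A medium-only sample processed the same way will reveal whether toxicity calls for buffer exchanges.

Next I will measure focus-forming units, since RNA copies are a poor guide to infectious dose. My positive reference should neutralize stripped virus progressively while largely sparing a mock-treated portion, and my negative reference should spare both. Foci scattered across every positive-serum dilution would suggest leftover envelope. These controls matter because the evidence covers just one strain. Once they pass, I can run the collection in fourfold steps and read the 50% endpoints.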